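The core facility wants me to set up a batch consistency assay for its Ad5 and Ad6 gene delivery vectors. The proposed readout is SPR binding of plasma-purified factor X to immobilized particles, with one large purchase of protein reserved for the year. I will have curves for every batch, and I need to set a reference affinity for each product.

Each curve records a particle surface meeting everything in the reagent. Plasma factor X can disrupt those curves on some adenovirus types, so qualifying my purchase on Ad5 won't cover Ad6. Blocking factor Xa is worth trying, though its benefit is uncertain. I'll hold one sample on ice with 125 µM GGACK for 30 minutes, mock-treat another, dialyze each alone and recheck concentrations. Both get replicate injections on fresh surfaces of both products. Stable agreement qualifies the stock. If only treated material performs, pretreatment becomes standard for both. Otherwise, I won't set reference values yet.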